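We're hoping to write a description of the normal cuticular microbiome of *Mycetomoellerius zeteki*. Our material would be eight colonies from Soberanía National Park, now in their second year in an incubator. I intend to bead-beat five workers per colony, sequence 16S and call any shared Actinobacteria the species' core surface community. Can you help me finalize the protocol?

Go back to the park for your workers. In captivity this species can carry *Amycolatopsis* on its propleural plates, and apparently *Pseudonocardia* too, though very few ants support the latter. Wild workers show neither there. They can have *Pseudonocardia* in the gut, however, which bead-beating would mix into your supposed surface community.

Preserve foragers and freshly emerged adults on site. Separate plates, remaining cuticle and guts, then sequence each without culturing, running blanks throughout. Define the core community from the field cuticle samples alone.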